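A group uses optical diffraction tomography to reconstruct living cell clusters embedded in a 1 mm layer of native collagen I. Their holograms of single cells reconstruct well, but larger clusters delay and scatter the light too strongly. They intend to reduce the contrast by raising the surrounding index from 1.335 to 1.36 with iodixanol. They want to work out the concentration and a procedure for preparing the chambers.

Phase delay is proportional to index difference times path length, so the liquid around the clusters must reach the target index. Since index ≈ 1.335 + 0.0016 × percent iodixanol, 1.36 requires about 16% w/v.

Reconstruction also requires stationary clusters, and collagen holds them only after assembling into fibrils. Iodixanol inhibits that assembly, and as little as 3% can prevent gelling at 37°C. A premix would contain five times that amount and should stay liquid. Removing the iodixanol restores gelling but loses the optical benefit.

Iodixanol must therefore be absent during setting and present during measurement, which fixes the order. Set the neutralized, cell-laden collagen without it for 30–60 minutes at 37°C. Then add isotonic 16% medium, renewing it two or three times to offset the gel's water. Equilibration takes roughly thickness squared over diffusivity, or about an hour here. Record in that bath.

This argument assumes that formed fibrils survive soaking, which remains unverified. Compare untreated, soaked and premixed cell-free gels by tilting or rheometry over the recording period, then check viability with cells.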